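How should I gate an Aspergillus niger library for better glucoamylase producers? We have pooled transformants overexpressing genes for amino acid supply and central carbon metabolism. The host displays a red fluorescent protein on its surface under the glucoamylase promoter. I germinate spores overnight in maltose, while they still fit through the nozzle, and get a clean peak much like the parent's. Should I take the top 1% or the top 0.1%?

Change the harvest time before choosing a gate. Metabolic supply probably restricts output only during heavy secretion, so good producers can look ordinary as germlings, and either gate may collect mostly noise.

Follow secreted glucoamylase in the parent for several days, and harvest both library and parent once it climbs steeply. That mycelium will clog the nozzle, so turn it into protoplasts. Start with 10 mg/mL lysing enzymes plus 1 mg/mL cellulase at 30 °C in osmotically stabilized buffer. Filter, hold the cells in about 1 M sorbitol, and run at low pressure.

Gate on the tail extending past the parent, or harvest later if there is none. Deposit single cells into minimal medium with 2% glucose and 1 M sorbitol, allowing for roughly two-thirds to die.

This recipe comes from Trichoderma reesei, where a surface reporter remains bright enough after wall digestion. The timing explanation is unproven, and your species may need different enzymes, so first check digestion and fluorescence against a reporter-free control. Finally, assay hits in flasks beside random picks and a marker-matched parent.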